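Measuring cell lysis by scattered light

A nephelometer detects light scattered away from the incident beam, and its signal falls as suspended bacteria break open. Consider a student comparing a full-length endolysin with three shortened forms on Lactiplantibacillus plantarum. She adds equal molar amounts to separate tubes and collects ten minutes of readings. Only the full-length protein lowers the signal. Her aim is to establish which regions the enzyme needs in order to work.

Ten minutes of steady signal cannot show that a region is required. Whatever the detector, an impaired endolysin may pass an hour or more without visible effect before lysing cells rapidly and approaching normal killing. Wall damage may have to accumulate first, although this explanation is unproven.

The tubes should be followed for at least three hours, with regular mixing, an enzyme-free control and a cell density within the instrument's linear range. After correction for the control's decline, each completed curve is fitted to

S(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)],

where S is the signal, A1 and A2 are its initial and final levels, t0 is the midpoint and τ governs the width. Two results are reported for each protein. The lag, t0 − 2τ, tells when lysis gets going, and the maximal rate, (A1 − A2)/(4τ), tells how fast it then proceeds. Viable counts from treated and control tubes at one and three hours test whether killing was merely deferred.

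Some enzymes show little lag, and support for three hours is limited. The slowest construct's observed finish should determine subsequent run lengths.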